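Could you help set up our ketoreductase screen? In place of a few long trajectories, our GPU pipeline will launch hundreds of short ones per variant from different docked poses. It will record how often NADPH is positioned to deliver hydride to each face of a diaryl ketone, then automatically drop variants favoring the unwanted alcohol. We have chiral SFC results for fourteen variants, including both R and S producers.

Switch off automatic rejection and run those fourteen first. Your score counts near-attack conformations, and plentiful replicas don't make that trustworthy. In limonene epoxide hydrolase acting on cis-stilbene oxide, such counts get the direction wrong around half the time despite added starting structures. That isn't established for ketoreductases, but two aryl groups on the reacting carbon call for caution. Require the pipeline to recognize both R and S producers and to outperform always choosing the more frequent class. Restore rejection only if it does. Otherwise, let SFC measurements decide which variants stay.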